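Replacing one amino acid in a bacterial surface protein can erase its antibody staining on intact cells. The same serum still detects the unfolded protein on blots, and export continues, so a changed fold probably tucks the sites away.

Clumps of huntingtin protein can stain as empty rings, although a second antibody fills their centres. The first antibody's site is probably less available inside. In both examples, darkness occurs where protein is present.

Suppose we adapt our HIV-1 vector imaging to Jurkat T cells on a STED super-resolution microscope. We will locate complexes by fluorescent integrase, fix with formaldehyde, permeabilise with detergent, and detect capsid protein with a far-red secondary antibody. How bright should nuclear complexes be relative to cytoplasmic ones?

They will probably be dimmer, inviting a false diagnosis of uncoating. Nuclear spots are the equivalent of the dark centres, but their obstruction is a host protein, CPSF6, which the drug PF74 can displace. SupT1 and activated primary CD4+ T cells require methanol as well, whereas HeLa-derived cells manage with either. Jurkat cells need their own test.

1. Compare no treatment, PF74, methanol and both, verifying marker survival.
2. Apply 15 µM PF74 for 2 hours before fixation, and ice-cold methanol for 10 minutes after it.
3. Reduce the pulse to the shortest that works, and look for nuclear spot loss against DMSO controls.
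4. Omit PF74 when measuring location, integrity or DNA exposure, because it can relocate and open capsids.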